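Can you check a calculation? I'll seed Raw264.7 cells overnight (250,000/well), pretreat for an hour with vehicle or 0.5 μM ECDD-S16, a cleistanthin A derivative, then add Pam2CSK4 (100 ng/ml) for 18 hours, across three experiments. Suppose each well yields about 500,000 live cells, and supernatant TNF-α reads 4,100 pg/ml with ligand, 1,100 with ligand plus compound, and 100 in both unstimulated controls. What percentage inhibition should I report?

Subtract the unstimulated background first, because you want inhibition of the ligand-induced response. Pam2CSK4 induces 4,100 − 100 = 4,000 pg/ml with vehicle and 1,100 − 100 = 1,000 pg/ml with compound. Both unstimulated controls read 100, so the same baseline applies to each.

The main thing that could mislead is cell loss, since cleistanthin-type compounds can be cytotoxic and fewer macrophages would make less TNF-α. To explain this drop by itself, though, the compound would have to leave only about a quarter as many producing cells. You have about 500,000 live cells in every well, including those given ligand plus compound, so killing or growth arrest is not a credible explanation. With equal medium volumes, normalizing per live cell gives the same answer.

Report 75% inhibition of Pam2CSK4-induced TNF-α secretion at 0.5 μM ECDD-S16 after 18 hours, calculated as 100 × (1 − 1,000/4,000). Skipping the background subtraction would give 73%, so state the formula. Calculate the percentage within each experiment using its own controls, then give the mean and standard deviation of the three, alongside the unchanged live cell counts.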